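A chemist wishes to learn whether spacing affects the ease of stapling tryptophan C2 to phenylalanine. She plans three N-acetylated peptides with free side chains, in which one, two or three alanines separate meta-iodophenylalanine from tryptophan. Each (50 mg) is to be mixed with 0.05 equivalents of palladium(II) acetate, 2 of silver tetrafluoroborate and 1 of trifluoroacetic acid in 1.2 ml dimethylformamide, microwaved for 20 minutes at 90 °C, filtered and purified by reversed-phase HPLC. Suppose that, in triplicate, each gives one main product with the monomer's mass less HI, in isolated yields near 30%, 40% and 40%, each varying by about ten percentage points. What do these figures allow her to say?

Loss of HI shows that a coupling occurred without locating the bond, so it is worth asking whether the indole nitrogen could have reacted. Palladium-catalysed N-arylation normally needs a base and a suitable ligand. Here trifluoroacetic acid keeps the indole from being deprotonated, while silver removes iodide and generates electrophilic palladium, which favours C2 in a 3-substituted indole. Any dimethylamine released from the DMF would be protonated. N-arylation would have to become the main pathway to mislead her, and that is unlikely. Routine NMR should confirm that the indole NH remains and H2 has gone.

The small solvent volume gives roughly 60 mM peptide, which is concentrated for a macrocyclisation. A doubly charged cyclic dimer would have the same m/z as the singly charged monomer, but its isotope peaks would be half a unit apart. With the monomer's mass established for each main product, oligomers are just a possible drain on yield.

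Filtration and HPLC also affect the numbers. Poorly soluble peptide can stay with the silver iodide and palladium residue or be lost in narrow fraction cuts. A ten-point difference in recovery is quite plausible and would account for the whole apparent trend, although it would not undermine the finding that all three cyclise.

She can say that all three spacings give the staple in moderate, broadly similar isolated yields under these conditions. She cannot say that one alanine makes stapling harder. Taking ten points as the standard deviation, the difference between two triplicate means has a standard error of about eight points and a 95% interval of roughly plus or minus 23. The figures therefore show no clear spacing effect, while leaving room for a modest one. To rank the ease of closure, she would need early conversion rates from calibrated HPLC of the crude mixtures.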